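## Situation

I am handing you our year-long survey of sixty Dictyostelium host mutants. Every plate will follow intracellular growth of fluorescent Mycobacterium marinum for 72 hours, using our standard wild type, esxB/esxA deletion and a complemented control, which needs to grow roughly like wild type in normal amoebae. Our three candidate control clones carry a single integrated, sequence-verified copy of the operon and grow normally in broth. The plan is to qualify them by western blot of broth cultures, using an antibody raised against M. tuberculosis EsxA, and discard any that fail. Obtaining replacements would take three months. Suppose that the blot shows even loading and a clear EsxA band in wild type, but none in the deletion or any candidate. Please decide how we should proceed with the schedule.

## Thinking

A blank lane in all three candidates would cost three months under your rule, so it is worth asking what it establishes. Poor recognition of the M. marinum protein cannot explain it, because the antibody sees a band in wild type that disappears in the deletion. Loading was even, the inserts are sequence-verified, and three separate inactivating accidents are unlikely. The clones most probably share a real shortage of EsxA in broth.

Does that mean they will fail in amoebae? A blot works as a qualifying test when abundance in broth tracks abundance during infection, and when the amount needed for function is above the detection limit. Neither has been shown here. A single copy integrated away from its native locus may lose upstream transcription and be expressed weakly, and its expression may change inside a phagosome. EsxA is also secreted, so a small supply could be exported and leave little in a cell lysate. A level invisible on your blot might still support enough vacuole damage for normal growth.

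The construct could instead be silent, or the deletion strain could carry another defect that the operon cannot repair. Those remain real risks, and normal broth growth does not address them, since these genes are dispensable there. The blot cannot separate these possibilities from low but sufficient expression. I think rescue is quite plausible, without being able to promise it, and I am sure the blot alone does not justify discarding the clones.

What you require of this control is roughly wild-type growth in normal amoebae, which takes 72 hours to measure. We should keep all three clones and spend about two weeks on three independent infections, alongside wild type and the deletion, at matched inocula under the survey conditions. Any clone that repeatedly tracks wild type and clearly outgrows the deletion qualifies, and the survey starts with it, with its undetectable broth EsxA noted. Hold the present schedule for now, and commit to the three-month rebuild only if none of them restores growth.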